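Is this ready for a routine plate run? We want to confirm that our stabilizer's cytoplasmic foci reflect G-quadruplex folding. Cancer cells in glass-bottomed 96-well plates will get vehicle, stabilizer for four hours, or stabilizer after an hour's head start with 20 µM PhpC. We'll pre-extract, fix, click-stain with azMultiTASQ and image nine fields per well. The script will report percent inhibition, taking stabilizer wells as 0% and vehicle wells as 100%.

Best answer: Your scale assumes that complete inhibition would bring the cells back to the vehicle value. That holds only for an inhibitor with no effect of its own. If it generates signal, the script will count that signal as response left uninhibited.

PhpC can do just that with your staining method. By itself it can multiply cytoplasmic foci four- to fivefold, and nuclear foci by about 1.5, although the evidence is sparse and the mechanism unknown. Imagine that your stabilizer gives a fourfold rise and PhpC blocks it completely. The combined wells could still sit at four or five times vehicle, and the script would print zero or negative inhibition for a perfect block.

Destabilization has to be scored as a reduced rise above PhpC-treated cells, so give each plate some wells with only 20 µM PhpC for five hours. Have the script calculate stabilizer over vehicle, and combination over PhpC alone. The first should clearly exceed one, and the second should be smaller. Divide the second by the first and test the logarithm across independent experiments. Before accepting the result, verify that the stabilizer also adds fewer foci in absolute terms with PhpC present, and inspect those wells for spots too crowded to count.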